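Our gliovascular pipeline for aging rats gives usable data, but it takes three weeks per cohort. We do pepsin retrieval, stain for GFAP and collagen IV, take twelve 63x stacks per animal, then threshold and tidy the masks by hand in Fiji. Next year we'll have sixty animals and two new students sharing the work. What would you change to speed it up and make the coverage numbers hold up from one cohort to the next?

I'd replace the hand tidying first, since it costs time and will differ between students.

- Before automating, check collagen IV against RECA-1 or tomato lectin at each age. In perfusion-fixed rats it can miss heavily GFAP-wrapped segments despite pepsin, lowering coverage, perhaps unequally across ages.
- Train an ilastik or Labkit classifier on existing stacks across ages, including lipofuscin as its own class. Validate against held-out manual masks, then freeze it and batch process blind.
- Standardize fixation time and pepsin lot, concentration, temperature and duration. Include reference brain sections in every run to reveal drift.
- Automate acquisition at saved positions. Try 40x oil, and subsample old data to see whether eight stacks match twelve.
- Balance ages across batches and students, with written rules for rejecting stacks.

If collagen IV misses segments or pepsin remains the main source of variation, switch to whichever label stays continuous through GFAP-dense stretches. Lectin needs no retrieval but can be incomplete too. Run one cohort through both pipelines before switching, because absolute coverage will shift.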